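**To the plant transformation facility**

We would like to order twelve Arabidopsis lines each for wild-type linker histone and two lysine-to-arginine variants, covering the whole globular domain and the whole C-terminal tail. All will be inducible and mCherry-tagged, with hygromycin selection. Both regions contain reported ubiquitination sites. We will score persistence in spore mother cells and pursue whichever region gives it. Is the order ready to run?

**Reply**

Your decision to drop a region would depend on a heavily altered version of it. Where many changes share a fold, the rest can obscure one that protects the protein, possibly by destabilizing the structure.

Your globular variant could therefore clear normally while containing the very substitution you want, and you would abandon it. This is known from just one histone, so we can't give you odds.

Please expand the order first, since a negative block would not eliminate that domain. Add a single mutant for each reported globular site, plus one small set of the best-supported sites from both regions. Schedule imaging before clearance as well, to compare abundance with wild type. Disappearance of a dim variant will tell you little, and even if the block is bright, score the singles before dropping the domain.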